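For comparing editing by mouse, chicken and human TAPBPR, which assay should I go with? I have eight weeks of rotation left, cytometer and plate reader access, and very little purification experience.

Go with fluorescent peptide loading on cells, read by flow, since it needs no purification.

- Spend weeks 1 to 3 putting each ectodomain on the same surface-directed membrane anchor, such as the HLA-G transmembrane domain, with an extracellular FLAG tag. Order genes and peptide now.
- Transfect cells carrying HLA-A\*68:02 or A\*02:01, ideally TAPBPR knockouts. Include empty vector and the nonbinding human TN5 mutant.
- Pilot 10 nM to 1 µM allele-matched peptide for 15 to 60 minutes at 37°C, then run three independent repeats below saturation, comparing at matched FLAG staining.

Weak activity could just mean poor pairing with human HLA, so try a second allele before ranking species. Skip HLA rescue in tapasin knockouts, where full-length TAPBPR can score without editing. Fluorescence polarization gives cleaner kinetics, but choose it only if someone can hand you all three proteins and peptide-loaded MHC-I.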